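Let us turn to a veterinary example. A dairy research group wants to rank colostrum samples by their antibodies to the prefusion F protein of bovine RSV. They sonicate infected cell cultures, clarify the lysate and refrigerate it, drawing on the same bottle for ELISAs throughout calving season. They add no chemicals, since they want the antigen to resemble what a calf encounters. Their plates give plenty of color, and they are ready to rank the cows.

That color may come from antibodies to quite different targets. In human RSV A2, F flips irreversibly out of its prefusion shape without any chemical help, and little survives sonication or three days of refrigeration. Bovine virus may differ, so check it. Using antibodies validated for bovine F, divide prefusion F by total F in fresh and aged samples. Let that ratio set your harvest time, collect cold without sonicating, and assay the same day. For a season's supply, fix fresh particles, titrating formaldehyde around 0.05%. You want enough to hold the shape without erasing antibody binding.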